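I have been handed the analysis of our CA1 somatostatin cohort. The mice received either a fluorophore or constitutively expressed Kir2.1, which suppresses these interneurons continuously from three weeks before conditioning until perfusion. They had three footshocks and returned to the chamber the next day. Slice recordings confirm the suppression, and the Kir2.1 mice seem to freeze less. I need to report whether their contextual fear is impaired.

Could a memory be hiding? That can happen when cells are silenced during shocks but released at testing, because recall may require that same silencing. I would then silence them again, OFF-ON-OFF, in counterbalanced novel and training contexts, checking for myself because labs' results vary.

But Kir2.1 was acting on both days, so there is no missing training state to restore. I will score percent freezing per mouse and compare groups as usual. If the difference holds, I will report impaired contextual fear under continuous suppression, without assigning it to one memory stage.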